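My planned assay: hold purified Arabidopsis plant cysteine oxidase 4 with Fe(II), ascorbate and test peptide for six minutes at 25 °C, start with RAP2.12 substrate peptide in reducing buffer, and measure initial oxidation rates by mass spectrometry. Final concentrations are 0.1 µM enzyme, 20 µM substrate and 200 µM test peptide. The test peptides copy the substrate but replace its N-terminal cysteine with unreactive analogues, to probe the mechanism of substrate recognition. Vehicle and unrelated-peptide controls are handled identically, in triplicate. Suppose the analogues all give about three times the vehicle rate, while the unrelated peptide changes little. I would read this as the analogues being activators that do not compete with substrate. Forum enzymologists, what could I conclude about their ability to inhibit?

A tenfold excess of a substrate mimic might be expected to slow the reaction, so a threefold increase needs explaining. Your unrelated peptide argues against a general carrier effect, such as keeping dilute enzyme off the tube walls. The analogues could affect ionization differently from that control, although a threefold artifact would require a large selective change in the product signal, and several analogues would all have to produce it. That seems a less likely explanation than a real rate difference.

The six-minute hold is more troubling. Although the tubes are handled identically, the enzyme may not be in the same state in each. With vehicle or unrelated peptide, it sits with an empty active site in the presence of iron, ascorbate and oxygen, a mixture that can generate reactive oxygen species and damage metal centers. With an analogue, that site may be occupied and protected. Your initial rate then reflects both how much enzyme survived the hold and how fast the survivors work. The unrelated peptide cannot control for this, because protection would depend on the same specific binding as competition.

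For illustration, suppose 10% of the enzyme remains active with vehicle and 60% with analogue. If the analogue then inhibits the surviving enzyme by half, you would measure exactly three times the vehicle rate. A competitive inhibitor would look like an activator, with tight triplicates and potentially linear progress curves, because the loss occurred before you began measuring. Such inactivation has not been shown in your assay, but nothing in the design excludes it.

You could therefore conclude only that the analogues increase the activity measured after preincubation. Their ability to inhibit, including competitively, would remain open.

I would remove the hold and start reactions by adding fresh enzyme to substrate and analogue together, with iron and ascorbate added just beforehand. Run this across substrate concentrations spanning the Km, since high substrate can conceal competition. Alongside it, include a vehicle reaction with the original six-minute hold to measure how much activity that step costs. If the hold lowers activity and the stimulation disappears without it, protection is the likely explanation. Judge inhibition from the reactions without the hold, where competition should appear as slowing that extra substrate overcomes.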